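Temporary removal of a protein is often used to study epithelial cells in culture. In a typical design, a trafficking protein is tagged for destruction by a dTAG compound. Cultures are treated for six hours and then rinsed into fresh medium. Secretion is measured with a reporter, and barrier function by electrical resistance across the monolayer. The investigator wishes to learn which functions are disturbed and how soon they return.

The rinse need not mark the point of greatest impairment. Downstream functions can outlive a protein by different intervals, and the protein may remain scarce in fresh medium. A barrier that is intact at six hours can thus weaken while secretion improves.

Begin by timing each function's decline under continuous treatment, in monolayers of the intended maturity. Then blot for the protein after a pulse. Wherever the full period of depletion exceeds a function's delay, allow for decline after rinsing. Measure every function, including apparently spared ones, at the rinse and one and two days later, alongside vehicle-treated cultures of equal age.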